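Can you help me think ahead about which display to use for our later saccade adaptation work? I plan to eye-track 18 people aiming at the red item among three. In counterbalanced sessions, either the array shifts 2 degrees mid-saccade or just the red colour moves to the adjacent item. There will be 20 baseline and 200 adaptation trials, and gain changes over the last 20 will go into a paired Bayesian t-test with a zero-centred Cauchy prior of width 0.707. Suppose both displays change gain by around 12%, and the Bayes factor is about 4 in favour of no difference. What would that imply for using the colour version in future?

I picture what a participant experiences. They launch a saccade towards red, see little during the flight, and land to find red off the fovea. Assuming the adjacent item is 2 degrees away in the same direction as the shift, both displays give the same error relative to the goal. Repeating that error should gradually adjust gain, and the last 20 trials measure it while training is still active.

Could they notice the swap and deliberately aim at the neighbour? That is possible, but these rapid, repetitive movements readily adapt to errors in the selected target, so I would not assume that strategy explains the whole 12%. Fatigue seems more likely to contribute a few percent at most.

I also wonder whether the prior manufactures the agreement. With 18 people, a Bayes factor of 4 is about the maximum that this prior allows, so the observed difference must be almost zero. Halving the width would give roughly 2.4, and doubling it roughly 8. The strength of support changes, but its direction holds. The 95% interval would span about half a standard deviation of the paired differences either way, or roughly 2.5 percentage points if that deviation were 5.

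I would take this as moderate evidence that the colour version produces a comparable gain change, and would be comfortable using it with this geometry and trial count. Small differences remain possible, and if the later work depends on retention or transfer, I would add a block without feedback to measure the aftereffect.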